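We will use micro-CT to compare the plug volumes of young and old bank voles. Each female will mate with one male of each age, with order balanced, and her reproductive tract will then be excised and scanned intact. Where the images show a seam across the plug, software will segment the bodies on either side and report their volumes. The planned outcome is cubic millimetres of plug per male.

Both males' volumes will be treated as missing whenever a plug has a seam or otherwise appears mixed, and we will report that count. A seam need not divide the ejaculates: the cervical body can incorporate both, leaving only some of the second male's deposit behind it. Sharper images cannot establish ownership. Segment positions, volumes and totals will therefore be descriptive only. The age comparison will use scans from single matings, following at least a week of rest, or seminal vesicle mass if we verify that it predicts single-male plug volume.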